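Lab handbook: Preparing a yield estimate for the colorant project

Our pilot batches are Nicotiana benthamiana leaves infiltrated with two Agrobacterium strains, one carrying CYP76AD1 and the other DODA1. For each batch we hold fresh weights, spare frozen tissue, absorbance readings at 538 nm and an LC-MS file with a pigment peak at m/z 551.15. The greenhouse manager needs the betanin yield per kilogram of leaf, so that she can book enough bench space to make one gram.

These signals arise in two stages. The introduced enzymes lead to unstable betanidin, and the leaf then adds glucose wherever its own enzymes prefer. In this host, expect mainly gomphrenin I, the 6-O-glucoside, with little betanin, the 5-O-glucoside. Both give m/z 551.15, fragment to 389 and absorb near 538 nm. Converting the existing readings into a yield could therefore commit the greenhouse to the wrong compound.

1. Obtain both standards, because this matters most. Gomphrena globosa flowers supply gomphrenin I, and beetroot extract locates betanin and isobetanin.
2. Prepare uninfiltrated leaves to show the background, and leaves that also express a betanidin or cyclo-DOPA 5-O-glucosyltransferase as a betanin control. Sample several leaves and harvest days, since proportions vary.
3. Extract frozen, ground tissue with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid. Work on ice to limit degradation.
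4. Start with a C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Check that the standards resolve, because the assignment depends on retention time.
5. Plot m/z 551.1 for glucosides and 389.1 for betanidin, treating 389 that coelutes with 551 as a probable fragment. Follow 470 nm and m/z 340.1 for vulgaxanthin I, since yellow pigment can mask the red.
6. Match retention times, then spike each standard separately. The right one enlarges the peak without splitting it. The three-gene control should contain betanin and essentially no gomphrenin I.
7. Calculate yield only from a confirmed, calibrated betanin peak. The kilograms of leaf needed equal 1,000 divided by the yield in milligrams per kilogram, before purification losses.

Evidence for gomphrenin I is limited and the host enzyme is unknown, so do not skip the spikes. For production, add the 5-O-glucosyltransferase and book space from that pilot. The complete pathway gives roughly 700 mg per kilogram of fresh leaf, whereas two genes give considerably less pigment, with no reliable conversion factor.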